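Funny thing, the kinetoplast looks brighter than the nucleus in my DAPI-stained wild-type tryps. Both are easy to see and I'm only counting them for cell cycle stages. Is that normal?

Yes, that's normal. Kinetoplast DNA is tightly packed and rich in the AT sequences that DAPI prefers, so it often looks brighter than the nucleus despite containing much less DNA.

Carry on counting. The kinetoplast divides first, so cells go from 1K1N to 2K1N to 2K2N, and a healthy log-phase culture is roughly 70 to 85% 1K1N. Score at least 200 cells per sample, count an elongated or bilobed kinetoplast as one until the spots clearly separate, and keep the exposure short enough that two close spots don't merge.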